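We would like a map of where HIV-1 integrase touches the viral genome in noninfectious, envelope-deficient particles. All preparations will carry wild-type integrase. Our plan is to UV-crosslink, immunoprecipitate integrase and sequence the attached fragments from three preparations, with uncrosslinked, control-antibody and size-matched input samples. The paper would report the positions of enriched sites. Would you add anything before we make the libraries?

Your controls cover this question. I would ask for an INI1 binding test if you were explaining a phenotype with a mutant such as R269A/K273A, which loses that host partner along with RNA. You are locating the contacts of wild-type protein, so there is no mutant defect to apportion.

Wash stringently, cut out the integrase–RNA band, collapse PCR duplicates and call peaks against the size-matched input. Keep sites that recur across preparations and stand above both negative controls, and report them as integrase contacts. Make the libraries as planned.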